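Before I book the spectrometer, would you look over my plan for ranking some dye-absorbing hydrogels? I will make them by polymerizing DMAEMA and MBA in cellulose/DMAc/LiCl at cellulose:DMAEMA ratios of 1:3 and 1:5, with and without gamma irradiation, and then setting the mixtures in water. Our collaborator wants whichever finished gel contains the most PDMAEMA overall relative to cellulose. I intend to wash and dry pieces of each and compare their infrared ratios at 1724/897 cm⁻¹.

Your plan suits the question. These mixtures do form separate PDMAEMA microgel particles, which provide most of the ester signal. Anyone assessing grafting has to dilute, centrifuge and filter them out before adding water. But your collaborator wants overall PDMAEMA, and particles, trapped chains and any grafts all count towards that. Separation would throw away most of the signal you are after.

Here is how I would carry it out.

1. Stir each mixture well before casting, so that it is uniform, and set all of it in water.
2. Wash every gel on the schedule you will use for the delivered product. Be thorough, since unreacted DMAEMA also has an ester band.
3. Cut several pieces from different positions, each through the full thickness of the gel.
4. Dry them to constant mass and grind them finely. This keeps a surface that is unusually rich or poor in polymer from deciding the result.
5. Collect spectra with the same instrument settings, and check that the ester peak is on scale and the weaker cellulose peak is clear of the noise.
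6. Using one baseline rule throughout, divide the absorbance at 1724 cm⁻¹ by that at 897 cm⁻¹.
7. Average the pieces from each gel, and repeat with independent preparations to see whether the differences between recipes exceed the variation between batches.

The ratios alone are enough for a ranking. Should your collaborator ask for weight percentages, prepare a calibration curve from weighed blends of cellulose and MBA-crosslinked PDMAEMA. Head the results column "total PDMAEMA relative to cellulose" so that its meaning stays clear when the table is passed on. The irradiated gels can go in the same table, with the same preparation.

Go ahead and book the instrument, measure the gels unseparated, and send the one with the highest reproducible ratio.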